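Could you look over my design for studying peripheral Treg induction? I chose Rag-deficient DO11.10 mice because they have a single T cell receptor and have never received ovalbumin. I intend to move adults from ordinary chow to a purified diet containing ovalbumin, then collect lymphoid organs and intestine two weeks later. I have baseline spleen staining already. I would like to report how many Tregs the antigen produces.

Add ovalbumin-free controls for every tissue first. These mice can have higher intestinal Foxp3+ percentages than wild type while lacking thymic Tregs and having very few splenic ones, so your baseline could badly exaggerate induction.

Purified diet itself lowers that background. Start it before weaning, compare it with and without ovalbumin, and keep an untreated chow group. Report counts alongside frequencies. Stain thymus too, since background cells can look thymic by Helios, Neuropilin-1 and DNA demethylation. Not every laboratory sees this pattern, so pilot it in your colony.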